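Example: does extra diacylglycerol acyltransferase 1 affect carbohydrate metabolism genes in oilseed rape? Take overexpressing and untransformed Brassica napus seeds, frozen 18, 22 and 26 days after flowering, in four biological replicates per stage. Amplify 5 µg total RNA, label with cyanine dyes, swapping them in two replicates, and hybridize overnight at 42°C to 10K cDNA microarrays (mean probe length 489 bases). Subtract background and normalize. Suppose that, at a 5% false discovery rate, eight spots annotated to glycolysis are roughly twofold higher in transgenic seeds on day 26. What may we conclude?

Let's start with what a spot measures. We have about 489 bases of cDNA capturing any sufficiently similar transcript. Oilseed rape carries two closely related genomes, so homoeologues and close paralogues will hybridize together, and several spots may report the same family. That limits our ability to name the responding copy, but it doesn't manufacture a twofold difference, because both samples face the same probes.

Could amplification or the dyes manufacture one? We would need a bias that consistently follows genotype. Both genotypes are amplified alike, 5 µg is ample input, and the balanced swaps cancel dye preference, so that is unlikely.

Could the transgenic seeds simply be developmentally ahead or behind? We matched days after flowering, and a lag large enough to double these transcripts should also move storage protein and other maturation spots. We can check that in our three stages, but nothing given suggests it.

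So we may conclude that transcripts recognized by these eight glycolysis probes are roughly twice as abundant in the overexpressing seeds on day 26, supporting an effect on carbohydrate metabolism gene expression. We should report this at the gene-family level. It fits greater carbon demand for oil synthesis, although we haven't measured glycolytic flux.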